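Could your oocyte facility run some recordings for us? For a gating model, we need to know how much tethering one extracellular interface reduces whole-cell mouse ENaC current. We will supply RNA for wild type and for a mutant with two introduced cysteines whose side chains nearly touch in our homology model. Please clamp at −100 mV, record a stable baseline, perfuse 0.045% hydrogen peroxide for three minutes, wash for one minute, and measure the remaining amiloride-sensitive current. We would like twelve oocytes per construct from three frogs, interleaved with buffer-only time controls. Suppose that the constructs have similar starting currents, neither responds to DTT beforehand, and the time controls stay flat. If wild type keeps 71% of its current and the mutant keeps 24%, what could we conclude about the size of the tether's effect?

Dividing 24% by 71% gives 0.34, so the mutant retains about a third of the current expected from the wild-type response. Calling that a 66% effect of the tether assumes that the extra loss comes from the intended disulfide, and that peroxide otherwise acts equally on both constructs.

Flat time controls make rundown an unlikely explanation, and interleaving across three frogs limits batch effects. Similar starting currents argue against a badly impaired mutant or very different sodium loading. The lack of an initial DTT response suggests that no functionally important bridge is already present. None of these observations identifies what peroxide subsequently does.

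The dose is about 13 mM, and the 29% loss in wild type shows that it alters the channel or the oocyte without any engineered bridge. The mutant adds two oxidisable thiols at an interface chosen for its likely role in gating. Peroxide first converts a thiol to a sulfenic acid, which can either join a neighbouring thiol or oxidise further to a charged sulfinic or sulfonic acid. Proximity in a homology model cannot establish which route wins. New charges at that interface could suppress current with no tether at all, and wild type, lacking those cysteines, would not reveal it.

The gating model would then assign to restricted movement an effect caused by chemical damage. The error could also run the other way, because bridging may be incomplete. A two-thirds reduction in every channel and complete silencing of two-thirds of the channels give the same current.

The recordings are worth running with two additions. Each single-cysteine mutant should receive the same treatment, and every construct should receive DTT after the wash, since it reduces disulfides but not the higher oxidation products. Wild-type behaviour in the singles and reversal of the extra loss would support 66% as an approximate minimum for the tether. As they stand, the numbers show convincingly that the mutant is more sensitive to peroxide, but they leave the size of the tether's effect undetermined.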